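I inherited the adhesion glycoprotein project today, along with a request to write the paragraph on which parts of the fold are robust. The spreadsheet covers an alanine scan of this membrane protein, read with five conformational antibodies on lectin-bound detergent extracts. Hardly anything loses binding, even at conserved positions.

So far I can only say that binding survives solubilization and capture. Protein still in membranes might show many more defects, so I need the same panel, titrated, on fixed, permeabilized cells by flow cytometry. Above all I must include the apparently healthy mutants, especially conserved and buried ones. I'll score both formats as 100 × (mutant − mock)/(wild type − mock), drop those expressing under about 40%, and flag any below 50% with every antibody across independent sites. Reproducible mismatches get a surface-delivery check, since flow can miss things too. Until then, "robust" stays out of my paragraph.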